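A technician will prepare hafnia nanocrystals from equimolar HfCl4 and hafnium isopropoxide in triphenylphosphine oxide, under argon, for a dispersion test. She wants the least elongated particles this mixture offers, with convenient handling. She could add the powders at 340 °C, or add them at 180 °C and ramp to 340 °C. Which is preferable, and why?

Model answer: One route carries the reactants through lower temperatures, where particles might start growing differently. This matters in trioctylphosphine oxide (TOPO). There, ramping gives monoclinic rods, probably through premature nucleation, while adding premixed solids at 340–390 °C gives tetragonal dots, a little smaller when hotter.

Such an effect requires a medium in which the two starts lead to different growth. Her solvent is triphenylphosphine oxide, where that dependence is missing. It gives monoclinic prisms, and hot addition makes essentially no difference to their size or shape.

She would therefore gain nothing by tipping powder into very hot liquid. She should choose the more convenient route, combining the ingredients at 180 °C, ramping to 340 °C, and holding and washing as usual.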